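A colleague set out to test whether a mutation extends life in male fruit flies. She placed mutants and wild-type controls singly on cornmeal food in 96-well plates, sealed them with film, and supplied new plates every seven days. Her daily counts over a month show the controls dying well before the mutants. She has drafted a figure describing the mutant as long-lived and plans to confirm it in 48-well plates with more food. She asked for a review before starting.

Repeat the experiment in 96-well plates, replacing them every 2–3 days for both genotypes. Moist food under film produces condensation, and the merging droplets appear to kill flies accidentally. Some strains tolerate a week of this while others die early, so the mutant may simply cope better with a wet well. Drop the 48-well plan, because extra space and food do not rescue survival and may reduce it late in life.

Use about 170 µL of food per well, cooled and surface-dry before sealing, and keep plate temperature uniform. On Mondays, Wednesdays and Fridays, aspirate the flies through crosses cut in the film into matching wells. Note droplets and stuck bodies as you go.

The existing counts also deserve another look. Group them by days since replacement, and divide each day's deaths by the number alive when it began. Mortality that builds through each week and then falls implicates the plates, as does a mutant advantage that shrinks in the repeat.

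Condensation is not proven to be the cause, and frequent changes may not restore full lifespan, so include conventional vials before claiming longevity.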